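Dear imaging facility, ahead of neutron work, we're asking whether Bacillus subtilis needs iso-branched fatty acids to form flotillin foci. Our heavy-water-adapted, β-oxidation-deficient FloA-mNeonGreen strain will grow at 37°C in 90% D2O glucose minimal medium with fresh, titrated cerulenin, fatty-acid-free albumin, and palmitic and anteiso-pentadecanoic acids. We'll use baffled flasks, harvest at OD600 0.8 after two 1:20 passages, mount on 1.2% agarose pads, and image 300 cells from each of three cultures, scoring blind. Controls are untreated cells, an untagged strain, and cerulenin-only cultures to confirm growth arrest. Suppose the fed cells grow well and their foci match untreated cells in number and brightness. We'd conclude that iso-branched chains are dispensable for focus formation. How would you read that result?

Unchanged foci would be informative only if the fed cells really lack iso-branched chains, so I am tracing where those chains could still come from. Inherited lipid seems a minor source, since two 1:20 passages dilute it roughly 400-fold. Fatty-acid-free albumin limits contamination, and the β-oxidation defect limits breakdown of the supplements. Neither supplied fatty acid is readily converted into an iso chain.

Continued synthesis is harder to dismiss. B. subtilis makes iso-chain primers through its own valine and leucine pathways, even in minimal medium. Cerulenin inhibits elongation, but a dose that stops growth need not stop all synthesis. The cerulenin-only control shows that the remaining output cannot support growth by itself. Once supplements supply most of the membrane, cells could grow well while still making a meaningful minority of iso chains. Fresh, titrated drug helps, but it can lose activity during slow growth in heavy water at 37°C. Because flotillin foci occupy only a small part of the membrane, a modest residual pool might be enough for them. Incomplete depletion therefore predicts the same images as true dispensability, and nothing in the plan measures composition.

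The imaging concerns seem weaker to me. The untagged strain covers autofluorescence, and mNeonGreen is monomeric enough that tag-driven clustering is not my leading worry. Heavy water and agarose mounting could affect membrane organization, but untreated cells handled alike share those conditions.

I would add one precaution: run fatty acid methyl ester GC-MS on phospholipids from washed cells of the imaged cultures, resolving iso from anteiso species and allowing for deuterium shifts in newly made chains. If iso chains are undetectable, the result supports dispensability down to that detection limit. If they persist, it shows only that foci tolerate the measured reduction. I cannot say how much will remain, but I am quite sure that without this measurement you risk calling a lipid dispensable while it is still present.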